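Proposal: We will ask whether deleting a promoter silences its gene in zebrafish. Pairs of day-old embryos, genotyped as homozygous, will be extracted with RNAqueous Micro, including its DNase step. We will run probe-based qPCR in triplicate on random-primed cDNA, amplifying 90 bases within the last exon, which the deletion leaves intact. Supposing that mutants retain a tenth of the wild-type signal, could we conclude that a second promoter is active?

Review: Late signals usually raise fears of primer dimers, but your probe would not report those. My concern is that the claim rests on a small remainder, measured after a purification whose completeness is assumed. Whenever an assay responds equally to its target and to something supposedly removed, leftovers set a floor under the readings. Your amplicon is present in the mutant's chromosomes, so a completely silent gene could appear active and send you hunting for an imaginary promoter.

At this input, RNAqueous Micro's DNase leaves genomic DNA behind, and some survives a second digest. The gDNA Eliminator column of RNeasy Plus Micro removes nearly all of it unaided. The evidence comes from one laboratory and the reason is unknown, but I would switch kits.

Then run 2 ng of each RNA without reverse transcription, assaying your exon and a multicopy repeat alongside no-template controls. The repeat exposes residue that an ordinary gene misses. A weak repeat signal alone means only traces. If the exon also amplifies, treat with a heat-labile double-strand-specific DNase and retest before attributing that tenth to transcription.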